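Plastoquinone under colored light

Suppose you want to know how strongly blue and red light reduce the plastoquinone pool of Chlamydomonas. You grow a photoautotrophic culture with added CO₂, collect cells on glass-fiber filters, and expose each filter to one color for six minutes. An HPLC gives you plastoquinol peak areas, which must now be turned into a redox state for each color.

Start with the reduced share of all the plastoquinone. Grind each filter in dry-ice-cold ethyl acetate under its treatment light, split the extract, and reduce one aliquot with 5 mM NaBH₄. The untreated plastoquinol signal divided by the treated signal is F, your primary result.

Obtain F_ox after ten minutes of far-red light above 700 nm at 50 µmol photons m⁻² s⁻¹, checked with 20 µM DCMU. Obtain F_red after 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, checked with 5 µM DBMIB added one minute beforehand.

It is tempting to regard F_red as a maximum, especially when DBMIB agrees. However, so short an exposure reaches only the rapidly accessible pool. Expect about half of the total to be reduced in this reference, while six minutes of moderate light may give two-thirds. Exchange with storage pools is the likely, though unobserved, explanation.

Consequently, 100 × (F − F_ox)/(F_red − F_ox) is an index that can legitimately exceed 100%. Report it uncapped, after F, both references and the light conditions. Recalibrate whenever the strain or growth conditions change.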